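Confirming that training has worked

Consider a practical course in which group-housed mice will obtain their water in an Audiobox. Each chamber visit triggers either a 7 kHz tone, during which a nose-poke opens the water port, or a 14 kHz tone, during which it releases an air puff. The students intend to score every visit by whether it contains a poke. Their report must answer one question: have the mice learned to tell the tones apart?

These tones are a full octave apart, and the students need only show that learning has occurred. Scoring deserves more care when the aim is a frequency threshold, since counting very brief pokeless visits adds false alarms and gives lower d′ and higher thresholds than excluding them. An easy discrimination shows through with those visits included, whatever prompted them. The students should therefore keep every visit, take hits and false alarms as the pokeless fractions at 14 and 7 kHz respectively, and test whether d′ = z(hits) − z(false alarms) exceeds zero.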